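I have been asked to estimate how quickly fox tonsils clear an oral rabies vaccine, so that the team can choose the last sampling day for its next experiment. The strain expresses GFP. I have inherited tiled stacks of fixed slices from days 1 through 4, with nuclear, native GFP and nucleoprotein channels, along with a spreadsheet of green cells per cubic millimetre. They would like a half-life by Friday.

The spreadsheet counts green cells, yet three of its four sampling days fall after day 1. GFP and nucleoprotein (N) agree on that first day. Afterward N builds up, and some heavily stained cells show no green. If a fraction f of N-positive cells lacks GFP, the spreadsheet captures only about 1 − f of them. A rising f would enter my fit as clearance, and we might stop sampling too early.

I need to recount before fitting anything. I will search the full tiles in the N channel and accept nucleated cells whose cytoplasmic signal exceeds a cutoff from unvaccinated and secondary-only controls. Then I will note their GFP status and divide all N-positive cells by the whole surveyed volume, including empty regions.

I cannot borrow a correction factor, because the mismatch has only been described qualitatively. I will plot f and both densities for each animal and day. If N density holds steady, I have no half-life to report. If it falls, my estimate will describe the loss of antigen-positive cells, since N can outlast virus production.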